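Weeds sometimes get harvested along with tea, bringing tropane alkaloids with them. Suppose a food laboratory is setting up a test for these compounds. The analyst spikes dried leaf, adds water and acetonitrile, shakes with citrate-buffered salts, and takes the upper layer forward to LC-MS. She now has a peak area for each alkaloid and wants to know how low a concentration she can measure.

Those areas come only from molecules that reached the upper layer. For a base, the uncharged fraction is 1/(1 + 10^(pKa − pH)), which is below one percent for atropine and scopolamine near pH 5. Charged molecules favor water, and that probably explains why hydrating tea weakens their signals so markedly. Before setting any limit, she should extract with acetonitrile alone, shaking for roughly thirty minutes. This advice has had little testing, so she should compare raw areas from both preparations and restore the water only if her own tea benefits.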